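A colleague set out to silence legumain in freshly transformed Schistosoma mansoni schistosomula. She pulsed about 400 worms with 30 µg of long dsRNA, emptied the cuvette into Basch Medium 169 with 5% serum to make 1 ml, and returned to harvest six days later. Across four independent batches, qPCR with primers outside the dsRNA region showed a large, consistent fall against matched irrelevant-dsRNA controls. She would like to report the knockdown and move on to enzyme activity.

Her reading is sound, and she can go ahead. Delivery becomes a problem at this stage when worms are washed directly after the pulse. Long dsRNA works mainly through continued soaking, probably by ingestion, so an early wash leaves gut transcripts barely reduced and tegument transcripts only halved. With soaking, both usually fall by three quarters or more.

Here the whole cuvette went into the well. Her worms therefore spent six days in a nominal 30 µg/ml, which is a full soaking dose, and there is no delivery fault to repair.

She should analyse the data as usual. For each batch, she subtracts the reference Ct from the target Ct, then subtracts the control ΔCt from the treated ΔCt. She averages these ΔΔCt values and reports knockdown as 1 − 2^(−ΔΔCt), with a confidence interval calculated on the cycle scale and then converted. Her methods should state that the dsRNA stayed in the culture. Delivery results differ between laboratories, so anyone adopting her protocol should check it on their own worms. The legumain assay is the right next step.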